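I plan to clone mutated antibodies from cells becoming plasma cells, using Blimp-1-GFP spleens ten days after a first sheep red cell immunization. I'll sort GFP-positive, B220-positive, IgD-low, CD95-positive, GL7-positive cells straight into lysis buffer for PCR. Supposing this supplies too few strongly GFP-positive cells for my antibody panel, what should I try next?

**Best answer.** Most people would worry that these cells grow badly after sorting, but yours are lysed immediately and never need to grow.

I'd question the all-or-nothing entry requirement. When some true candidates lack a required property, they all disappear before anyone tests them. Malaria researchers may meet this when seeking the protein that sticks infected red cells to uninfected ones. Insisting that it be expressed only by sticky parasites could eliminate the right protein if nonsticky parasites transcribe it weakly too.

Your equivalent demand is GL7, which germinal center cells seem to lose as Blimp-1 increases. Your panel would lack antibodies from some of the very cells you want, and you might wrongly blame the immunization.

Open the GL7 gate, keep the other markers, and display GL7 against GFP. Where GL7 is low or absent, take only the bright cells, which are mutated. The dim ones there are mostly germline and would dilute your panel. Keep your original fractions, exclude the conventional B220-intermediate, CD138-positive plasma cells, and sequence a few rejects to check the boundaries.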